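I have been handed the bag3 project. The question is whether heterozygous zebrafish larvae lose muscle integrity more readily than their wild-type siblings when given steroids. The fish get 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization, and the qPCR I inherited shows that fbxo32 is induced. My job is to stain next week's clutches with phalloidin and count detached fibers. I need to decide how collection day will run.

These larvae mostly lie still, so weakened fibers may never be pulled loose. If I fix them directly, both genotypes could look intact. I will finish treatment with an hour at 39 °C to get them swimming, and only then add tricaine, fix and count blind. Each genotype needs drug and vehicle groups, both heated and left at 28.5 °C. The conditions have limited support, so I will pilot them, aiming for mild damage in treated wild types and almost none with vehicle. I must also check that both genotypes swim similarly.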